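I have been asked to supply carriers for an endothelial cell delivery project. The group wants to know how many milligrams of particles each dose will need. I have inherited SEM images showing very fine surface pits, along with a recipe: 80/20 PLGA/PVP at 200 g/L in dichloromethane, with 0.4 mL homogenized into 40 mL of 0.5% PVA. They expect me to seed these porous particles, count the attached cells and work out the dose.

The dose depends on cells per particle, and that depends on pore size. Pores of ten microns or so can carry roughly twice the cells that fine pores do, so I need to settle the particles first.

This recipe runs at 1% oil to water. That keeps dichloromethane at or under its solubility of about 1–1.5%, which sounds prudent but gives submicron pores. Pore size peaks a little above saturation, near 2–2.5%, and collapses again by 3%. I will therefore use 0.02 × 40 mL = 0.8 mL of oil. If I need more material, I will make more batches, since extra oil in the same bath would overshoot.

Support for that window is thin, so I will check 0.6, 0.8, 1.0 and 1.2 mL by SEM, measuring several washed particles from each. If 2% holds up, I will keep it fixed and move PLGA/PVP toward 40/60 to reach pores of ten microns or more.

After FTIR confirms PVP removal, I can seed and count. The dose mass is then the required cell number divided by the product of cells per particle and particles per milligram.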